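**Key idea.** A failure can be invisible when a fallback keeps the measured signal up.

Removing a methyl group from DNA tests whether a protein recognises it. Binding may scarcely weaken even when the group matters, probably because the protein and DNA adjust their fit and regain the energy elsewhere.

Bacteria can be made to read a stop codon as phosphoserine. In strains lacking the termination factor RF1, an ordinary amino acid goes in whenever this fails. Yield stays high, although most of the protein may carry no phosphate.

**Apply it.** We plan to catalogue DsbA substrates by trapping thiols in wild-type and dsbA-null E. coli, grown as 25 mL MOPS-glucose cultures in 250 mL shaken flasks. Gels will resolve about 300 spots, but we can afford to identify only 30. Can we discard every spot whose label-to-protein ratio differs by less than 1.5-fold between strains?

The cutoff treats an unchanged endpoint as evidence that the missing part was unused. Wherever a fallback operates, that inference is unsafe.

| Case | What fails | Fallback | Signal preserved |
|---|---|---|---|
| DNA | Methyl recognition | Probable rearrangement | Affinity |
| Translation | Phosphoserine insertion | Ordinary amino acid | Yield |
| Periplasm | DsbA | Oxidation, probably by air | Disulfide label |

Some genuine substrates will therefore fall below the cutoff and never be identified. Note one difference: a wrong amino acid can be detected in the product, but a disulfide carries no record of what formed it. The fallback must be suppressed during growth.

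**What to do.** Aerated cultures let some substrates oxidize without DsbA, so even perfectly matched flasks understate dependence.

- Add both strains in sealed 15 mL screw-cap tubes with no headspace, inoculated thinly.
- Harvest by OD600 0.4, immediately mixing 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA.
- Confirm that mutant OmpA loses much more label in tubes than in flasks.
- Apply the cutoff within each oxygen condition, keeping spots that reproducibly pass in either.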